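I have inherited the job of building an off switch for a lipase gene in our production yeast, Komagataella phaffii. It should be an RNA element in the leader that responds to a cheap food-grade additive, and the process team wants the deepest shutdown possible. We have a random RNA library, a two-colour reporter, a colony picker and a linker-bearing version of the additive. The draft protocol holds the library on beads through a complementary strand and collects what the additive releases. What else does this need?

I should put half the library through column SELEX, keep it apart from the Capture-SELEX half, and screen its late pools deeply. The draft will probably deliver switches, but only ones that can pair with the bead strand. Any aptamer that uses its docking sequence in its own fold goes down the drain, and our deepest shutdown could go with it. Resin carrying the additive can hold such RNAs, provided the linker leaves the binding groups exposed.

I'll allow about seven capture rounds and ten column rounds, presort the reporter clones for expression, and test around 100 per pool. Each score is normalised expression without additive divided by that with additive.

When capture hits start recurring, the picker moves to the late column pools. Resin rewards binding alone, so those pools may look dead on average, and I must keep going anyway. A 95% chance of meeting a hit at frequency f takes about 3/f clones, or 1,200 for one in 400.

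Support for this is thin and may not carry over to our strain. I'll retransform any outlier and test its docking to learn whether capture could have found it.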